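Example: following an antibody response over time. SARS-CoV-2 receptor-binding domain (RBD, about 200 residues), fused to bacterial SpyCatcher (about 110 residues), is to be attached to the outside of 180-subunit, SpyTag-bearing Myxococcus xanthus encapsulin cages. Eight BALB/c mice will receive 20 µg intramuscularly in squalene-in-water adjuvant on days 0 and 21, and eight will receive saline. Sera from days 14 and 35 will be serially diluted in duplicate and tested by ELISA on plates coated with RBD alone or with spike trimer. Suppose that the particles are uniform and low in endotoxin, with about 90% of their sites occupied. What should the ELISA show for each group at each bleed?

Let's follow the material from syringe to plate. The mouse sees RBD, but also SpyCatcher and a bacterial shell, so we will raise antibodies against all three. Could those inflate our signal? They would need something to bind in the well, and neither RBD alone nor spike trimer contains those carriers. A shared purification tag could contribute a little, but that response would have to rival the one against roughly 160 RBD copies per cage, which is unlikely. The carriers also supply T-cell help, and RBD still makes up roughly a third of the protein, or 6 to 8 µg per dose, which is ample for a mouse.

Next we mix in the adjuvant. Oil interfaces can unfold proteins, but these squalene droplets are already coated with surfactant, and the antigen stays largely in the water. RBD is braced by disulfides and attached covalently, so it will not simply fall off. We would need to lose most of the folded antigen to change the pattern, and gentle mixing should do nothing close to that.

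Then we have the plastic. Adsorption can hide or distort some epitopes, and the trimer conceals parts of any RBD in the down position. Equal coating masses also give fewer RBD copies on the spike plate. These effects might shift titres severalfold between plates, but a polyclonal serum will find plenty of intact surface on both. The saline sera show us any nonspecific sticking to the plastic or blocker.

So we expect the saline group to stay at background on both antigens at both bleeds. Immunized mice should have clear IgG binding to both RBD and spike by day 14, with endpoint titres of very roughly 1,000 to 10,000. By day 35, two weeks after the boost, titres should rise roughly ten- to a hundredfold on both plates, so we should dilute beyond one in a million to capture the endpoints.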